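Dear student,

Whenever we name a total after one of its contributors, we credit that contributor with the work of the rest.

Microbiologists often call glucose disappearance "uptake". Yet aerated Burkholderia cultures turn much of their glucose into gluconate, which stays in the medium, invisible to the glucose assay. Two processes remove the sugar, and uptake gets the credit for both.

Immunologists use qPCR to ask which thymus cells make a transgene's protein. In one mouse line, unexpectedly many cell types score positive, possibly because the assay also counts RNA from the opposite, noncoding strand. Neither measurement can tell its sources apart.

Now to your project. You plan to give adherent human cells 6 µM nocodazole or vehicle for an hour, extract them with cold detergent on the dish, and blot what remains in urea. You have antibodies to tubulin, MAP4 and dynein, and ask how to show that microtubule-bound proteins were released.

Your total is the residue, and "microtubule-bound" is its tempting name. Nuclei stay on the dish too, adding to your bands as gluconate formation adds to glucose loss. The vehicle lane corrects for them only if they ignore the drug.

As it happens, they don't. Tubulin falls, but dynein, dynactin, BICD2 and LIS1 rise, apparently by moving to the nuclear envelope. Each band reports gains elsewhere minus losses from microtubules, so dynein could persuade you that a good experiment had failed.

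Show release by the fall in tubulin and MAP4, and use dynein as neither a positive nor a loading control. Then stain treated and untreated cells, before and after extraction, for any protein you mean to interpret. If its band rose, look first at the nuclear rim.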